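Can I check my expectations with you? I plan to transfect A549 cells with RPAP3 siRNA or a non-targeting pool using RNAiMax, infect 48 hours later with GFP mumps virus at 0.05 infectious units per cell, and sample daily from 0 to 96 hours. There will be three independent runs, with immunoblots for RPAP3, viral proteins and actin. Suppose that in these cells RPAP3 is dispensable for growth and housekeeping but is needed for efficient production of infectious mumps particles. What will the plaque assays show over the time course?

A plaque assay counts particles able to start a spreading infection in fresh indicator cells. Those cells have normal RPAP3, and any carried-over siRNA is greatly diluted, so the count should reflect what your A549 cultures produced. If RPAP3 were irrelevant to the virus, the two growth curves would overlap.

Sick or sparse producer cells could also lower the count, and your last sample comes six days after transfection. However, a tenfold fall in yield would require losing most of the cells or much of their biosynthetic capacity. You have stipulated that RPAP3 is dispensable for growth and housekeeping, and the non-targeting wells receive the same reagent, so toxicity on that scale is unlikely. A cell count in uninfected wells would document this better than actin in equally loaded lanes.

A real difference could also be hidden if the knockdown faded as the cells divided. Silencing generally lasts around five to seven days, though, and slows as a concern once the cultures become confluent. It should cover the first rounds of infection, and at 0.05 infectious units per cell, a deficit in each round compounds as the virus spreads. Some late recovery might narrow the gap, but it is unlikely to erase it earlier on, and your RPAP3 blots will track it.

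I expect similar, low titres at time zero, representing residual inoculum, and little or modest separation at 24 hours. Titres should then rise in both groups but be clearly lower after RPAP3 knockdown from about 48 hours through 72 to 96 hours. The gap may close somewhat at the end if the controls plateau, and its size will depend on how much RPAP3 remains and how strongly the virus needs it. That pattern would support a role in infectious virus production, although it would not identify the affected step.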